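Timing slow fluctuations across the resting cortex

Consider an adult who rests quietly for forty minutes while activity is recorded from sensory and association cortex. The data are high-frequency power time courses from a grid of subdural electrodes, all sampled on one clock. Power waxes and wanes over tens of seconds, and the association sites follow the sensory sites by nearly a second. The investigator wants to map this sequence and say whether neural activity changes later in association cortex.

Before interpreting a delay, ask what stands between the activity and the instrument. In resting BOLD imaging, blood vessels do. A cortical lag of about a second then most likely reflects local hemodynamic response timing more than the arrival of anything traveling. Synchronous triggers produce similar patterns, as do individual network signals, so global signal removal cannot be expected to eliminate them. Reports differ among laboratories, and BOLD users should check by comparing resting and stimulus-driven lag maps.

These recordings, however, come from electrodes. The voltage does not pass through a vascular response, so regional differences in that response cannot delay the measurement. Ordinary lag analysis is appropriate.

1. Exclude noisy contacts and periods containing artifacts or epileptic discharges. Re-reference locally so that a common reference does not dominate the channels.
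2. Compute power identically at each site. Apply the same zero-phase 0.01–0.1 Hz filter to every power time course, and resample at 0.2 seconds or finer.
3. Take the mean of the sensory sites as the reference time course. For each site, find the shift τ within about ±6 seconds that maximizes corr[site(t+τ), reference(t)]. Positive values indicate later activity.
4. Keep only peaks that exceed a null preserving the signals' autocorrelation. Build that null with the same search over shifts, since chance matches can create a false sequence.
5. Repeat the calculation in separate segments of the recording, and use the variation to estimate uncertainty.
6. Plot the reliable lags at their electrode positions.

If the offset is stable, report that slow changes in neural activity occur later at the association sites. No hemodynamic correction is called for. As with any correlation, order alone does not prove that the earlier region drives the later one.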